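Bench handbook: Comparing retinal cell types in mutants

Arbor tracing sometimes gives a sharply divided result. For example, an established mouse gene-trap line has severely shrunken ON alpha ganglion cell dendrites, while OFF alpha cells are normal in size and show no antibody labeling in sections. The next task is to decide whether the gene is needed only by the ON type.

1. Make a germline deletion and confirm protein loss by western blot with a validated antibody. Even a severe trap may permit enough normal splicing to spare a cell type.
2. Trace both types in deletion, trap and wild-type mice at matched age and background. Evidence for such sparing is limited, and this tests your allele directly.
3. Recheck expression across development with a tagged allele, imaging whole cells, because sections can miss dendritic protein.
4. Meanwhile, report only that this allele showed no detectable OFF defect, since necessity remains untested.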